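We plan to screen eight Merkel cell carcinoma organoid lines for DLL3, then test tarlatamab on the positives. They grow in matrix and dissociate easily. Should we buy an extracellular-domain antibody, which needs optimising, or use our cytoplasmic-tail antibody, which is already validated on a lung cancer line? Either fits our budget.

Best answer: Your screen will discard whatever one probe fails to recognise, including unfamiliar versions of the thing you want. Contaminant lists in groundwater sequencing have a comparable gap: built mostly from bacteria, they fail to flag contaminating archaea.

Your validation covers only the lung line's DLL3. Tarlatamab binds outside the cell, so you could discard a susceptible organoid merely because its tail differs.

In small cell lung cancer, altered tail splicing can apparently make circulating tumor cells stain negative despite a drug response. The evidence is slight, and for organoids this is only a suspicion. Still, buy and validate the extracellular antibody, ideally matching tarlatamab's site. Label any tail negative "cytoplasmic epitope not detected", and check surface staining and the tail-encoding transcript sequence before dropping that line.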